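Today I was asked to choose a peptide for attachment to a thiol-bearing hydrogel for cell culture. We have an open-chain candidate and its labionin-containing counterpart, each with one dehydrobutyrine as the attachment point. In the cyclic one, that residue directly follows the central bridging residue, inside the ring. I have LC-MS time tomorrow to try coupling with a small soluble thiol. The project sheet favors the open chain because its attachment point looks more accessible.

Accessibility could give me the ranking backward. Linear dehydrobutyrine is a poor acceptor, whereas neighboring labionin can activate it despite the quaternary carbon, probably through ring distortion. I might get mostly adduct from the ring and none from the chain, without any cyclization defect.

With only one scaffold as precedent, I should measure both. I will combine 10 µM peptide with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C, then compare the fractions shifted by 78.01 Da after one and five hours. The faster candidate goes forward to gel testing.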